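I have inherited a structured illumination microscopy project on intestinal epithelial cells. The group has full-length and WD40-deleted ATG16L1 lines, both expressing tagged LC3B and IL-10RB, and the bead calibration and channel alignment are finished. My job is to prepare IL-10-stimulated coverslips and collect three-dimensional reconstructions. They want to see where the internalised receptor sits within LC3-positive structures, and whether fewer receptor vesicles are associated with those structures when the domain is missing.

The usual preparation is cytokine followed by fixative, and it would leave me almost nothing to reconstruct. IL-10RB probably spends so little time with LC3 that few vesicles are caught there in either genotype. Finer resolution cannot recover an encounter that has already ended.

I will therefore give both lines 75 nM bafilomycin A1 for two hours, then 50 ng/ml IL-10 for 30 minutes with the drug still present. Slower turnover should let the overlap build up. Someone may object that bafilomycin inhibits V-ATPase-driven lipidation, another job of the WD40 domain. That sensitivity does not follow from needing the domain, and for this receptor the drug reveals the genotype difference.

Support for these settings is slight, so I will find the shortest exposure that separates my two lines. I will report the LC3-positive fraction of receptor vesicles per cell alongside their total number, using drug-only coverslips and a shifted channel to judge background. Even sharp images will show only association in treated cells, without proving lipidation of the receptor's own membrane.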